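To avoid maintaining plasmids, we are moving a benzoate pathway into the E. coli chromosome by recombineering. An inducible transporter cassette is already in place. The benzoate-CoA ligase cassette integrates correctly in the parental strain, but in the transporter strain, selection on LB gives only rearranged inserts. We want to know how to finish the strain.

Lengthening the homology arms is the natural first move, but it cannot help if correct integrants stop growing. Leaky expression and traces of substrate in LB may form benzoyl-CoA at rate f. With removal at rate r, trapped CoA accumulates as (f − r)t over time t, so a small pool C lasts roughly C/(f − r), ignoring replenishment. Because f is tiny, even a slow consumer could close the gap.

Therefore, enlarge the ligase cassette to include biphenyl synthase. This reasoning is untested for chromosomal copies, so compare recovery of both cassettes side by side.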